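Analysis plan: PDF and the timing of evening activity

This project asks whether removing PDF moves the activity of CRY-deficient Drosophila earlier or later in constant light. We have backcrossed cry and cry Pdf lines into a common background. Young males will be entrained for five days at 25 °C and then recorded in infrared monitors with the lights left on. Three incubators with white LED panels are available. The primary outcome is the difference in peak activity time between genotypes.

The customary analysis would compare genotypes at one lamp setting. However, brightness can move double mutants from hours behind the controls to hours ahead, while controls barely move. Replicating one setting would conceal this.

We will therefore record about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes, for nine days. Entrainment and temperature will match, and lamp type and irradiance will be logged.

Phase will be each fly's fitted cosine peak on day two, because mutant rhythms fade after four or five cycles. At each intensity, we will subtract the control circular mean from the mutant circular mean and wrap it as ((difference + 12) mod 24) − 12. Our primary test will bootstrap flies to ask whether this difference changes with intensity. Jumps approaching twelve hours have ambiguous direction and will prompt intermediate intensities.

We will report rhythmicity and period, since shorter mutant periods contribute drift, and repeat the series. We will claim a general advance or delay only if its sign holds across intensities.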